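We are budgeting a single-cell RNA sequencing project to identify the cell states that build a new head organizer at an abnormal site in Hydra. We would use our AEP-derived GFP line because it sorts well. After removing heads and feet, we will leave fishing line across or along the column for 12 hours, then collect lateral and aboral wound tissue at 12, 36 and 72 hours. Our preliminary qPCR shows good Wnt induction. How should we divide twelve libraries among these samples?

Before allocating libraries, establish that the tissue would have become a head. With this line you risk sequencing wound healing and labeling it organizer formation. AEP induces Wnt genes after impalement, as Basel and 105 do, but unlike them it does not form ectopic heads. Dissociation destroys the animal before you can see that failure.

1. Pilot your parental stock beside Basel. Amputate the head and foot, immediately impale the middle of the column transversely, and leave the line for 12 hours. Include impaled intact animals as negative controls and an immediate-withdrawal group.
2. Pilot the aboral arm in both stocks by threading lengthwise for 12 hours and then cutting off the oral half. Your plan lacks this cut. Without it, the regenerating oral end suppresses aboral heads even in a responsive strain.
3. Count ectopic tentacles per animal four days after injury. Evidence on strains is sparse, and AEP's failure with lengthwise wounds is only inferred, so let these counts decide.
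4. If only Basel responds, sequence Basel without GFP sorting and identify cell types by their marker genes. Use its response frequency to decide how many animals to pool.
5. Spend the twelve libraries on one wound orientation. I would compare lateral wounds in Basel with and without the head and foot, at your three times, with two independent pools each. That is light replication, so treat the resulting states as candidates.
6. Keep some animals from every batch until day four, and sequence only batches in which the amputated group made ectopic structures.

Do not call a cluster an organizer merely because it expresses Wnt genes at 12 hours. At that stage, wounds in intact Basel express them too, yet make no head. Look for states that appear or persist specifically in the condition that forms heads.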